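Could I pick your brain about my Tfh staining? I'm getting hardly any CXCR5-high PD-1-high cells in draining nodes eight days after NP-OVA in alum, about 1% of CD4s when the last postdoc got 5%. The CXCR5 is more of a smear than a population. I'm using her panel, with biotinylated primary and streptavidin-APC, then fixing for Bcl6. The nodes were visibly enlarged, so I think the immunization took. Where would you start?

I'd start with the CXCR5 stain, since a smear suggests poor resolution more than missing cells. Look at the B cells in your existing files, which should be uniformly CXCR5-bright. If they're dim too, the problem is technical. Also check for PD-1-high Bcl6-high CD4 cells without gating on CXCR5. If those are near her 5%, your Tfh cells are probably there.

The likeliest fault is the staining conditions, which often don't make it into a written panel. Titrate the primary, starting around 1:50, and give it 45 to 60 minutes at room temperature, comparing 30 minutes at 37°C. Wash twice, add streptavidin-APC at about 1:200 to 1:500 for 20 to 30 minutes on ice, and wash again before fixing. Use PBS with BSA, because the free biotin in RPMI competes for streptavidin. If the reagents date from her time, try fresh vials. Dissociate the nodes mechanically, as digestion can reduce CXCR5 staining.

Next is fixation, since transcription factor buffers can noticeably dull the signal. Split one surface-stained sample, run half unfixed and fix the rest for 30 minutes. If only the fixed half smears, count Tfh cells unfixed and confirm Bcl6 in a parallel tube. If both stay poor, try clone L138D7 directly conjugated to BV421 or PE.

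If the B cells are bright and the Bcl6-high cells are scarce, I'd suspect the immunization. Alum alone can enlarge nodes, so size doesn't prove a good germinal centre response. Stain for Fas-positive GL7-positive B cells, ideally with NP-PE. If those are low too, make fresh NP-OVA, check the dose, route and alum product against hers, and mix it with well-resuspended alum for 30 minutes before injecting.

Before using more mice, open one of her old files and check that her 5% was of total CD4 cells, since a CD44-high parent gate could explain much of the gap. Peyer's patches from any spare mouse make a handy positive control, as they contain Tfh cells without immunization.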